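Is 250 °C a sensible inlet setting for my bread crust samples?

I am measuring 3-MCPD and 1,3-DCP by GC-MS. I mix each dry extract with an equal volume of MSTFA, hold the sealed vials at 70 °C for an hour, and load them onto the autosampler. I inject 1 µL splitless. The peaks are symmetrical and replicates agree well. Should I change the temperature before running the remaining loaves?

These peaks come from silyl derivatives, formed either before injection or inside the liner. When MSTFA and untreated extract first meet in the liner, a hot inlet probably expels the reagent too soon, and about 100 °C can work better. Reports on that are mixed, so anyone injecting that way should compare temperatures. Your vials, however, spend an hour at 70 °C, which completes the reaction beforehand. Your inlet only has to vaporize and transfer the products. Keep it at 250 °C, and run the loaves with your usual blanks and spikes.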